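This method is for testing how Plasmodium falciparum exflagellation depends on external glucose. Removing all serum is the obvious way to eliminate its glucose, but for mature NF54 gametocytes in Albumax-free RPMI, it makes exflagellation highly inconsistent between experiments, even in the glucose-rich positive control. Keeping the customary 10% serum hides the glucose requirement, giving full exflagellation in glucose-free RPMI. With 0.1% serum, exflagellation is maximal with added glucose and absent without it.

The serum-free inconsistency probably reflects a need for some serum component other than glucose, although trace protein might simply protect cells during handling. Keeping a little serum works either way.

Exflagellation is half-maximal near 100 µM glucose and maximal near 300 µM. Human serum contains about 5 mM glucose, so 10% serum supplies an estimated 500 µM, while 0.1% supplies about 5 µM, too little to support exflagellation.

Use 0.1% human serum (10 µL per 10 mL) in both the washes and the activation medium. Prepare these from Albumax-free, glucose-free RPMI, adding 2 g/L glucose (11.1 mM) to one arm and none to the other. Include a sample of the same culture with glucose and 10% serum as a reference for full exflagellation.

One way to run the assay is to wash the gametocytes three times in warm medium matching their arm, then activate them in that medium at room temperature with xanthurenic acid (100 µM is a routine concentration) and count exflagellation centres at 20 minutes. Do not score rounding up as success, because glucose-deprived males still round up before arresting.

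This behaviour holds for washing and activating NF54 in Albumax-free medium. With another strain, species or serum pool, or with Albumax present, start at 0.1% serum anyway and confirm that the glucose arm matches the reference while the glucose-free arm shows no exflagellation. If either fails, titrate serum from 10% to zero, with and without glucose, in at least three independent cultures, and choose a level that meets both conditions. Before committing to prolonged incubation or mosquito infections at 0.1% serum, check viability or fertility against your usual medium.

The customary 10% serum remains right for routine exflagellation counts in which glucose need not be controlled. Whenever glucose is the variable, default to 0.1% serum in every wash and in the activation medium.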